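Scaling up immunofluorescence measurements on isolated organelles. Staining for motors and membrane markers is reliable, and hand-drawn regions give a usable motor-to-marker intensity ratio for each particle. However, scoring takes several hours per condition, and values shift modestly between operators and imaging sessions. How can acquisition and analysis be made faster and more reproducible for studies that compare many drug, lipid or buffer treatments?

I'd replace hand-drawn regions with automatic segmentation on the marker channel, and include a shared reference sample in every session. The first removes operator differences and the second corrects session drift.

1. Adsorb organelles sparsely in glass-bottom 96-well plates, stain with master mixes, and randomize treatment positions. Include vehicle and no-primary wells on each plate.
2. Acquire 10 to 20 preset fields per well with autofocus and fixed, nonsaturating settings. Apply flat-field correction and check channel alignment with multicolor beads.
3. Detect particles in CellProfiler or Fiji, rejecting clumps by size and shape. Never detect on the motor channel, which would exclude organelles that have lost motors.
4. Measure both channels in the same slightly expanded mask, subtracting background from a surrounding ring.
5. Validate against a few hand-scored sets, including a strong treatment effect, then freeze the settings and save outline overlays for spot checks.
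6. Take the median motor intensity and ratio per well and normalize to that plate's vehicle. Aim for several hundred particles per condition, but count independent preps, at least three, as your replicates.

Always plot marker intensity separately, because lipid treatments can shift the denominator. On late phagosomes, cholesterol extraction can remove Rab7 and flotillin while dynein stays bound, falsely raising the ratio. This may not hold everywhere, so check that your marker survives each treatment before using it for detection or normalization. Freeze single-use aliquots of one large prep as your reference. If simple thresholds struggle, use ilastik for uneven backgrounds or Cellpose for larger, touching organelles.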